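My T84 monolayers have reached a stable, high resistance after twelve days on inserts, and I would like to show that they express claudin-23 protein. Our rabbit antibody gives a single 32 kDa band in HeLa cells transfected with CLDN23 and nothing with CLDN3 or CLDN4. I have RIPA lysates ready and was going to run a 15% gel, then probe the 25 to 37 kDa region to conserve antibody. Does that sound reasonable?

Spend the extra antibody on the whole membrane. In T84 cells, expect claudin-23 near 130 kDa, probably because it stays in an oligomer despite the SDS. Your narrow strip could be blank with plenty of protein present. The HeLa results establish recognition and selectivity, but leave the endogenous position undecided.

Switch to a gradient gel and a transfer spanning about 15 to 250 kDa. Load T84 cells carrying a non-silencing shRNA next to two independent, verified CLDN23 knockdowns, with the transfectant as a monomer marker. Grow all the T84 cultures to the same confluence for twelve days, since expression climbs with differentiation.

Your protein is whichever band drops in both knockdowns. Confirm that junctional immunofluorescence drops with it, then quantify that band and give its mass with your lysis, reduction and heating conditions.

The 130 kDa expectation comes from just one line and antibody, so let your knockdowns have the final say. Although 130/32 is about four, claim only a knockdown-sensitive band consistent with an SDS-stable oligomer.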